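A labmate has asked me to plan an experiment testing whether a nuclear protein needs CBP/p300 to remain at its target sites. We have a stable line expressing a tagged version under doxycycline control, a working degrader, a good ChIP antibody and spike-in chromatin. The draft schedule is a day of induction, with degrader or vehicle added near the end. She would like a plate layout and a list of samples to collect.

My instinct is to put identical doxycycline on every plate, but what must be identical is the amount of tagged protein. Removing CBP/p300, even briefly, can increase transgene output. More molecules binding less well could give an unchanged ChIP signal, and neither spike-ins nor tidy replicates would expose that.

The first plate is therefore a pilot. Vehicle wells get our usual dose, while degrader wells get that dose and a series around it, mostly lower, all on the final schedule. I will measure nuclear tagged protein by quantitative immunoblot and select the dose that matches vehicle, ideally near physiological expression. If the usual dose already matches, I will keep it. The rise has been seen in a single cell line and masking has not been shown directly, so I cannot borrow anyone's dose.

For the ChIP itself, I will reserve cells to reconfirm matching and depletion. I will compare signal separately at sites rich and poor in CBP/p300 before induction, then corroborate with a catalytic inhibitor, checking protein levels again.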